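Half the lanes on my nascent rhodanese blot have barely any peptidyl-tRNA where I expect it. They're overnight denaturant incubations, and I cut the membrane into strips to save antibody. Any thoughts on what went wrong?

My first guess is that the band moved off your strip. Overnight incubation can hydrolyse the ester bond or let RNases trim the tRNA, dropping the signal by up to about 20 to 25 kDa. Urea incubation can also make peptidyl-tRNA run a little faster, which could take it off a narrow strip. Probe the lower strips if you kept them, or rerun a good and a bad sample on an uncut blot, including the wells and RNase A-treated portions of both.

A strong, slightly lower band may just need a wider strip, provided the digested samples comigrate. Free chain suggests hydrolysis or complete digestion, while a ladder or smear suggests RNase. For those, incubate for less time, cold, near pH 7, with magnesium and SUPERase-In, and use Bis-Tris gels without boiling.

Signal in the wells means aggregation, which rhodanese is prone to, so use lower concentrations and fresh reductant. If you used guanidine, remove it before loading because it precipitates SDS. If losses follow membrane position, check transfer with Ponceau.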